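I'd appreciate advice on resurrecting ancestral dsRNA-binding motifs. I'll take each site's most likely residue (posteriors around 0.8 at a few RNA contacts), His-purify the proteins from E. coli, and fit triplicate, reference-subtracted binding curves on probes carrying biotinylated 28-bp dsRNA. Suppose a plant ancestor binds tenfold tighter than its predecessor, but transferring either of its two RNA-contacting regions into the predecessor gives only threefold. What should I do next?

Let's put the numbers on an energy scale first. Tenfold tighter binding is about 1.4 kcal/mol at room temperature, and threefold is about 0.65. If the two regions contribute independently, their energies add and their fold effects multiply, so we get about ninefold. That is indistinguishable from ten here, and we have no missing effect to explain yet.

Now, what differs between our proteins besides the intended sequence changes? Reference subtraction removes drift and background binding, but it cannot cancel differences between preparations. A tighter binder may carry more E. coli RNA through His purification, distorting its measured concentration and leaving less protein free to bind. To create the whole gap, the available fractions would have to differ about tenfold, and RNA carried by the tighter binder would more likely shrink the gap. Smaller differences could blur a threefold effect, so we should check A260/A280 and use a high-salt wash or nuclease cleanup if needed.

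Then there is the reconstruction. If we have three contacts at 0.8, the chance that all are right is only roughly one half. But to overturn the history, a plausible alternative must erase much of that 1.4 kcal/mol difference. Alternatives are often chemically similar, and an error shared by both ancestors should largely cancel if effects are additive. Uncertain sites that differ between the ancestors would not cancel, so those deserve a check with the runner-up residues. This uncertainty concerns the historical claim and does not explain away the measured swaps.

Our next step is to put both regions into the predecessor together and measure it alongside both parents and the single swaps. We should expect roughly nine- to tenfold tighter binding, meaning that the two regions account for the gain about additively. Reverting both in the plant ancestor should remove it. Only if the double swap falls clearly short should we look for interactions between the regions or contributions from elsewhere.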